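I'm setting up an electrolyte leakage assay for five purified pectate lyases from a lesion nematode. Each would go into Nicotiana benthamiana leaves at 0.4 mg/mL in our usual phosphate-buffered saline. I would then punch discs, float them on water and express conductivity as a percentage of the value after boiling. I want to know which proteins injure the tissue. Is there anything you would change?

I would change the saline. Nematode pectate lyases from a single species can have optima anywhere from about pH 4 to 9, and some do much less visible damage in PBS than in a buffer that suits them. The contrast can be as large as maceration in five hours versus slight yellowing in a week. Low leakage in PBS would not clear a protein.

Run all five on polygalacturonic acid with 0.1 mM CaCl2, using acetate for pH 3.8 to 5.8, Tris for 6.8 and 7.4, and glycine for 8.8 to 10. Follow product formation at 235 nm against matching blanks. Then dialyze each into the buffer where it performs best, leaving phosphate out. Your dose is fine.

Every enzyme needs a neighboring patch of its own buffer, because buffers carry ions and may injure cells themselves. Rinse all discs alike and subtract the paired control's percentage leakage.

Nobody has shown that separate buffers give a truer ranking, so report five enzyme-and-buffer results, and call a protein damaging when it consistently exceeds its own control.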